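Four days after a heart attack, most activated fibroblasts in a mouse carrying a green activation reporter are still dark. The reporter probably trails the protein that it represents, and it catches up by about day 10. An early sort therefore leaves many activated cells among the "negatives" and blurs the comparison.

The general point is that a genetic tool's reach depends on when and how well it is expressed, and the cells beyond its reach remain active.

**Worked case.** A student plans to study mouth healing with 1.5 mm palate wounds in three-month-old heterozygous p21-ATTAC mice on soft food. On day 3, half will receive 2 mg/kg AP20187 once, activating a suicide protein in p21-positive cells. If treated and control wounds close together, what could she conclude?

Her inference depends on a transgene acting in all the right cells at the right moment, and any shortfall pulls the groups together. Cells that survive, or finish their task before treatment, correspond to the dark fibroblasts. She could conclude only that this regimen had no detectable effect, and calling the cells unnecessary might bury a real role.

Waiting helps in the heart, but could hurt here. In skin, stored mRNA produces p21 as early as 90 minutes after injury, and ablation that slows closure when begun at wounding can fail on day 3. The single dose can also work in homozygotes but not heterozygotes, probably because of transgene dosage. Skin results differ among laboratories, and for the palate these are only suspicions.

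To settle them, she should breed homozygotes and dose them shortly before wounding, alongside heterozygotes, each with vehicle controls. She should count cells containing p21 protein at 24 hours, separating epithelium from connective tissue, and measure closure across the first three days.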